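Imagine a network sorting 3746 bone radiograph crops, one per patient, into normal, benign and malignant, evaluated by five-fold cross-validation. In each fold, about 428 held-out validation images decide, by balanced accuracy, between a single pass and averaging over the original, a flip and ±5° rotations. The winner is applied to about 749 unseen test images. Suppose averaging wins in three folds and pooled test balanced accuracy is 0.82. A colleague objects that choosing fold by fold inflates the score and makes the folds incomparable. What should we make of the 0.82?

I start with what each step does besides its intended job. The flip swaps laterality and mirrors any lettering, but it leaves a benign lesion benign. The small rotations also interpolate pixels and pad the corners, slightly blurring trabecular detail and perhaps clipping a tight crop. Averaging smooths the probabilities, which can move borderline cases between classes. These effects could help or hurt, but none consults the test labels, and any damage is counted in the score.

Then I consider the selection step, which picks up validation noise along with any real advantage. With 428 images, and perhaps only a few dozen in the rarest class, one or two cases could decide the winner. That makes the winning validation score optimistic. To inflate the test score, however, the same luck would have to carry over to 749 different patients, and it has no route to do so. Images do change roles between folds, but each test prediction comes from a model and a choice made without that image. Even choosing on the test data would probably gain only around a point, as a rough estimate, because the two modes are so closely correlated. Here I expect no such gain.

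Does mixing modes make the folds incomparable? Each fold already has different fitted weights, and the prediction mode is just one more fitted setting. All five follow the same rule: train, choose on validation, then test. The choice may add a little variation, but pooling still evaluates one consistent procedure.

I would accept 0.82 as a fair cross-validated estimate for that whole procedure on similar crops from this collection, and report the selection rule and each fold's choice. The colleague's objection does not call for a correction. Three wins out of five does not establish that averaging is better, but the 0.82 does not depend on its being so.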